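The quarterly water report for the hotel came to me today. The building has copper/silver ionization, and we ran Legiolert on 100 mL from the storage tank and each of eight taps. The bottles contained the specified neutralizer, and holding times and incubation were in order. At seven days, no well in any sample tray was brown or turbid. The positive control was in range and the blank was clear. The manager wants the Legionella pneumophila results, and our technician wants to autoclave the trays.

Is there any reason to hold these trays back? I would keep them if wells had changed, because other bacteria can mimic L. pneumophila in this medium. They can take over a single tap and fill its trays on visit after visit, even when the tank's positives are real. In that case I would need species-specific PCR on randomly picked positive wells from each tray before quoting a concentration.

Here, though, every sample well is negative. There is no positive signal that could belong to the wrong organism, and so there is nothing to confirm. The positive control shows that the reagent and incubation supported growth.

I will report all nine locations as not detected, at less than 1 MPN/100 mL, and include the sampling date, volume and control results. My wording will refer to culturable L. pneumophila in these samples, since that is what the test measures. The technician can autoclave the trays this afternoon, and the hotel stays on its normal sampling schedule.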